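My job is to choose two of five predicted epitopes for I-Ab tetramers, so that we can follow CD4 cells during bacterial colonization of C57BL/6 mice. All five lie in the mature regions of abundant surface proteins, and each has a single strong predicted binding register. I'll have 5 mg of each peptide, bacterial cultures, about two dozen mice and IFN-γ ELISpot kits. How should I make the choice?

The usual fear with class II tetramers is a peptide that slides in the groove, but the single registers make that unlikely. What needs thought is how to get enough responders when each candidate is a tiny part of a large antigenic whole. Exposure to the whole probably produces many small populations, each near the assay's floor. At one responder per 100,000, a well of 500,000 cells gives me five spots. So if I primed with our bacteria, I might get five negatives and abandon an epitope that colonized mice really do recognise.

I'll prime with the peptides, then, and save the bacteria for recall, when there should be enough cells to reveal natural processing. Bacterial wells can't distinguish members of a pool, so I'll use five single-peptide groups and an adjuvant-only group, with four mice each. The dose is 100 µg subcutaneously, with 25 µg LPS in incomplete Freund's adjuvant.

On day 12, I'll plate 500,000 CD4 cells from draining nodes and spleen with 300,000 irradiated naive splenocytes. Separate wells get peptide at 25 µg/mL, titrated whole killed bacteria, irrelevant peptide, ConA or nothing, for about 46 hours. A big peptide response alone only proves immunogenicity, so I won't rank on it. I'll choose among candidates whose background-subtracted counts beat the adjuvant group for both peptide and bacteria.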